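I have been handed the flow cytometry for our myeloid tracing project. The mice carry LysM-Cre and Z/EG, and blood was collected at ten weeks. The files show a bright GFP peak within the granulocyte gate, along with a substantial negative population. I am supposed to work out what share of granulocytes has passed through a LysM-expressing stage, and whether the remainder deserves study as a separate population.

What catches my eye is a randomly inserted CAG reporter paired with a late-acting Cre. Z/EG can label nearly all blood cells after early Cre, yet remain methylated and unrecombined when Cre arrives later. The nose offers a related warning: CAG-CAT-EGFP can miss olfactory neurons beside labelled neighbours with P0-Cre or Wnt1-Cre, although P0-Cre with ROSA26-lacZ marks some.

My priority is therefore to cross LysM-Cre to ROSA26-YFP. Changing only the driver would preserve any blind spot.

For each reporter, I also need labelled granulocytes divided by all granulocytes at ten weeks, gated against Cre-negative blood, in two controls. Germline Cre will test expression, and a Cre known to act at the same myeloid stage will test late recombination. If either falls well below 100%, I cannot interpret the negatives.

If the reporters disagree, I will sort the dark cells for genomic PCR. A recombined allele means failed expression or detection, while an intact one cannot exclude Cre exposure. Findings vary among labs, so I must check this in our colony.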